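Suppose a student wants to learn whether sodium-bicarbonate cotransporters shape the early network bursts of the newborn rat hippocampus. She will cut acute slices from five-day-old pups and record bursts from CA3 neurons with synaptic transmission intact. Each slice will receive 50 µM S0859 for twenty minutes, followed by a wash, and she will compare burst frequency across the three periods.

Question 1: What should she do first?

She should test whether GABA-A responses survive the drug in these slices. Her bursts depend on GABA-A signalling, and 50 µM S0859 blocks postsynaptic GABA-A responses within minutes in mature hippocampal cultures. Whether it does so in slices or immature neurons is not established.

She should patch CA3 neurons from pups of the same age and add 1 µM tetrodotoxin to stop spiking. Next she should apply the GABA-A agonist isoguvacine focally at 30 µM and record baseline responses. She should then perfuse 50 µM S0859 and repeat the same applications over the full twenty minutes, comparing each cell with its own baseline.

Question 2: How should she read that test, and why is the wash insufficient?

If the agonist responses fall, S0859 cannot establish that the transporters shape bursting. This is true whether the drug acts on the receptors or reduces the currents indirectly, which remains unknown. If the responses hold, loss of GABA-A signalling is an unlikely explanation, although transporter involvement is still unproven.

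Recovery on washing would link a change in bursting to the compound without revealing how it arose. Even a measured pH shift would not help, since transport and GABA-A responses can be inhibited at once.

Question 3: What else does she need before naming the transporters as the cause?

She needs an independent manipulation that agrees, such as genetic deletion. One workable system is hippocampal culture from mouse embryos lacking the NBCe1 isoform, compared with wild-type littermates. Embryos are used because the mice die young, and the neurons still respond to isoguvacine. She would have to check that such cultures show the activity she studies in rat slices. A negative result would not exclude other isoforms.

She should attribute an effect to the transporters only once both tests support it. Until GABA-A block is excluded, she should report any change as an effect of S0859 and state that lost GABA-A signalling has not been ruled out.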